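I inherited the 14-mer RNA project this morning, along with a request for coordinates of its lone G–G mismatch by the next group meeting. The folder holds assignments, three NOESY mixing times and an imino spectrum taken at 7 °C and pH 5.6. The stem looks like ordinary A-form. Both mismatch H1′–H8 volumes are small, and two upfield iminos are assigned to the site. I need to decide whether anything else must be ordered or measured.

My habit would be to turn small volumes into anti restraints, but guanines swapping syn and anti roles could give those same volumes through broadening. I will instead assume an exchanging Hoogsteen pair, with the anti imino bonded and the syn imino exposed. I need a strand carrying N1-methylguanosine at the mismatch to stop the swapping, plus an aromatic carbon–proton spectrum. A C8 some 4 ppm downfield of the anti guanines would support syn. I should lose only the exposed imino; if many others move, I may have created a different structure.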